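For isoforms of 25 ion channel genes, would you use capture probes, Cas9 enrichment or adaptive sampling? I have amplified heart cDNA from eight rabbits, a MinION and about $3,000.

I'd use capture probes. They work well on amplified cDNA, enrich scarce channel transcripts strongly, and recover unknown exons along with the known ones. Adaptive sampling gains little on molecules this short, while Cas9 usually gives fewer target reads and splits each transcript at the cut. Cas9 on cDNA also needs the many free 3′ ends blocked first, or adapters tend to tie up the pores.

Order biotinylated 120-mers tiled across all annotated exons. Get a quote first, but a small panel, reagents and one flow cell should roughly fit your budget. Leave out any very abundant gene, which would dominate the reads.

Barcode the eight samples by PCR, pool them equally to 1 to 2 µg, and hybridize overnight with blockers for your cDNA adapters. Reamplify for about 10 to 14 cycles with a long-range polymerase, then make a ligation library. One good flow cell should give several million reads.

Check the cDNA size distribution before ordering. SCN5A and CACNA1C transcripts run to 8 kb or more and RYR2 to about 16 kb, so amplified cDNA may hold few complete copies. For those, or if you only need splicing between known ends, long or overlapping RT-PCR amplicons from the original RNA are better and cheaper.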